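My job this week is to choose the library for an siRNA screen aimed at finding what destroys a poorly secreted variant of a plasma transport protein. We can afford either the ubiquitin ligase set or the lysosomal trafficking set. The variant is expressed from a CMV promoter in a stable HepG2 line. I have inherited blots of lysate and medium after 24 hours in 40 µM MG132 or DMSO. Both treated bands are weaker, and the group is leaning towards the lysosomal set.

The choice rests on the idea that a proteasome substrate would have accumulated, which assumes that synthesis stayed constant. CMV does not guarantee that. After a day in this much MG132, the transcript can fall and the protein can drop severalfold in both cells and medium.

At steady state, cellular protein is roughly P = t × m / (d + s), where m is mRNA abundance and t, d and s are the rate constants for translation, degradation and secretion. Lowering d can easily be outweighed by losing m. These blots therefore cannot choose a library, and I need to do the following first.

1. I will measure transgene mRNA under the original conditions and in every new condition I blot. I need DNase treatment and controls without reverse transcriptase, because the construct DNA also amplifies. I will calculate 2^(−ΔΔCt) after checking that the reference genes are stable at equal RNA input.
2. I will pilot 1–10 µM for 2–8 hours against matched DMSO and choose the mildest treatment that accumulates polyubiquitin while preserving viability and mRNA. If the medium signal is faint, I will concentrate it before considering a longer exposure.
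3. I will quantify lysate, medium and insoluble pellet, in case the protein has moved.
4. I will compare protein and mRNA fold changes. If both fall, the blot leaves the question open, and I will measure turnover with a short chase.
5. I will test an unrelated reporter in the same vector. If its mRNA also falls, I will suspect a promoter-level or global effect.
6. I will repeat the chase with epoxomicin.

Evidence for this reversal is narrow, toxicity may contribute, and MG132 raises CMV expression in some cells, so I must measure the direction in ours. If both inhibitors slow protein loss in viable cells, I will order the ligase set. If neither does, I will test lysosomal inhibitors before ordering the other.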